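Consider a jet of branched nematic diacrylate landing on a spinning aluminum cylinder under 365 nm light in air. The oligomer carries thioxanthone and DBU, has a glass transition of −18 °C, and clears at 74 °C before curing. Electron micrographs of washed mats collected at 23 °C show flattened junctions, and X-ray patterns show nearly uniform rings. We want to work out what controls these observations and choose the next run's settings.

A landed fiber is above its glass transition, so it changes until it gels, at time t. Let F be its characteristic fusion time and A its alignment relaxation time. The micrographs then reflect t/F, while the X-ray patterns reflect t/A. Material that never gels washes away.

Suppose warming divides t by a factor c, F by f, and A by a. The two ratios become (f/c)(t/F) and (a/c)(t/A). Both defects therefore shrink whenever c exceeds f and a.

The argument for cooling assumes that c is the smaller factor. In air, however, warmth can accelerate propagation, free reactive ends and reduce oxygen inhibition together, which a generic activation energy misses. For these oligomers, curing apparently can win.

So start the cylinder surface near 50 °C, below the uncured clearing point, and shorten t further with generous initiator and short, branched precursors.

This reasoning does not supply c or an optimum temperature, and the supporting evidence is thin. Spin heated and unheated mats, wash both in dichloromethane, and compare fiber shape and alignment separately.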